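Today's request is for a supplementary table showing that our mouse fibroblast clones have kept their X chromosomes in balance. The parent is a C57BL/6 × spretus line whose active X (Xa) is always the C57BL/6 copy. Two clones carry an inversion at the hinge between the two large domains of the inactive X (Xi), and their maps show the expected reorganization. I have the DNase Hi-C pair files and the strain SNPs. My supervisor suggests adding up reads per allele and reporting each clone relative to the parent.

The clones fold their Xi differently from the line that is supposed to be their reference. That matters because cis pairs, with both ends on one chromosome, make the Xi look too abundant, and the inflation can grow after a structural edit. Dividing by the parent could leave a false surplus on the order of a tenth. Autosomal scaling will not rescue it either, as the effect is specific to the X. The table needs to come from trans pairs only.

Here is what I will do for each file.

First, I deduplicate and demand mapping quality of 30 or better for both mates. I keep pairs whose mates lie on different chromosomes, except those connecting the Xi to the Xa.

Second, I call each mate as spretus or C57BL/6 from its own SNPs, without borrowing a call from the other chromosome. This gives counts S(c) and B(c).

Third, I plot S(c)/B(c) for all autosomes and remove obvious outliers. The parent gets this inspection too, as I cannot assume it is euploid.

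Fourth, I compute Xi/Xa = [S(X)/B(X)] / [ΣS(c)/ΣB(c)], with sums over the surviving autosomes. This handles the general mapping preference between strains without involving another library.

Fifth, I put the X beside the identically scaled autosomes to see whether any departure from 1 stands out. A duplicated Xi should approach 2, a duplicated Xa 0.5, and a missing Xi 0. Changes in only some cells will fall short of those values.

For my supervisor, I will add columns for all pairs, cis pairs, and cis pairs spanning at least 20 kb. If only those are raised, I will suspect contact recovery.

The legend should admit that validation is narrow, that folding is only a plausible explanation, and that trans counts might shift with compaction or overlook slight mosaicism. I will check against ChIP input if we have any, and request metaphase counts for absolute copy number and Xist RNA FISH for inactivation.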